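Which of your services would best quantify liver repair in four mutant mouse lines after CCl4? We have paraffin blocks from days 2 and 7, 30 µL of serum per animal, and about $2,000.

I'm an AI assistant and don't run lab services, but from a histology core I would order H&E and Ki67 staining with slide scanning, plus serum ALT. Together these show how much injury each line sustained, how strongly it proliferated and how much damage remained.

In priority order, with rough academic prices to confirm by quote:

1. Get H&E on both days, at about $5 to $15 per slide. Measure percent necrotic area on day 2 and residual lesions on day 7, when wild-type livers have largely recovered from a single dose.
2. Run ALT on day 2 serum, at about $5 to $15 per sample. Ask about minimum volume first. Peak samples often need diluting tenfold or more, which helps your 30 µL go further.
3. Order Ki67 on day 2, at about $25 to $40 per slide, and score at least 1,000 hepatocytes per mouse, excluding inflammatory cells. Add day 7 for lines that heal poorly, to look for delayed proliferation.
4. Have the slides scanned, at about $5 to $10 each, and quantify them yourself, blinded, in the free program QuPath.

Assuming four mice per time point for four lines and one control group, you have 40 blocks. Forty H&E slides, 20 ALT assays, 20 Ki67 slides and 60 scans would cost roughly $1,100 to $2,300. Mounting two or three livers per slide can bring that down, and spare unstained sections are cheapest if cut at the same time. If the lines differ in background, each needs its own controls.

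Compare day 2 injury before concluding anything about repair, because a line that sustains less damage will look as though it heals better. If one has little necrosis, spend any remainder on CYP2E1 staining, ideally in uninjured liver, since that enzyme activates CCl4. Some staining can remain even in a line that escapes injury, as can happen with loss of endothelial Wnt secretion, so judge damage by ALT and necrosis. An uninjured line tells you nothing about repair, and would need a new cohort, ideally with the deletion induced after dosing. Sirius red is a better use of the money only if dosing was repeated.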